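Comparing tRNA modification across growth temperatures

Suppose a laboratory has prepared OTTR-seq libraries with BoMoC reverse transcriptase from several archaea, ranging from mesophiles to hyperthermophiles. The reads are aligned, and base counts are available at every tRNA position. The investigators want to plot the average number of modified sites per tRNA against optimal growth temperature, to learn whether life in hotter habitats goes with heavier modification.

The slope depends on what counts as a modified site. Apparently unmodified G and C often exceed 5% misincorporation, and hyperthermophile tRNAs are especially GC-rich. A flat 5% threshold can therefore turn base composition into an apparent temperature trend. Even a base-specific significance test admits these sites, because background varies between positions and deep coverage makes the noisier ones significant.

For each species, proceed as follows.

1. Using mature reads, divide non-reference counts k by coverage n.
2. Take each reference base's 75th-percentile rate as its background t.
3. Calculate p = BetaCDF(t; k + 1, n − k + 1) and apply Benjamini–Hochberg adjustment.
4. Count sites with adjusted p < 0.05 and **rates above 10% at G/C or above 5% at A/U**.
5. Remove recurring artifacts near strong modifications or in short repeats, guided by tRNAs with known maps.

Keep weaker significant sites as moderate-confidence candidates, and distrust a trend that appears only when they are included. The thresholds are empirical, so check them against each species' background. Label the axis "detected modifications," since pseudouridine, dihydrouridine and ribose methylations are largely missed.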